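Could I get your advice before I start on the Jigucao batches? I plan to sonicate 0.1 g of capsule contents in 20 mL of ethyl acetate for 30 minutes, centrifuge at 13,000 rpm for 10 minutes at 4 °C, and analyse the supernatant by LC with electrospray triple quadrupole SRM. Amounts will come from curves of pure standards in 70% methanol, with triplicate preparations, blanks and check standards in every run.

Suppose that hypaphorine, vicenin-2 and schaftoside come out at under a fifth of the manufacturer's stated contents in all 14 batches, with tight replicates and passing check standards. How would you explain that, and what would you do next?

Let's work backwards from what the controls never touch. Our check standards are already dissolved, so they test the instrument, and tight replicates only show that we treat each portion alike. Neither shows that the analytes left the powder.

Hypaphorine is a zwitterionic betaine, and vicenin-2 and schaftoside are flavone di-C-glycosides. All three are very polar and barely soluble in ethyl acetate, so we could easily leave over 80% in the pellet every time.

Could ion suppression do it instead? We would need a fivefold loss for all three compounds in a fairly dilute extract, which is much less likely. Injecting ethyl acetate could also distort early reversed-phase peaks, but we would see that in the chromatograms.

So we should read this as failed extraction, with no evidence yet of deficient capsules. Before running all 14 batches, we switch to 70% methanol and compare both solvents on one batch, also re-extracting the ethyl acetate pellet with 70% methanol. I expect most of the missing material to appear there. We then confirm that a further extraction yields little, and spike before and after extraction to separate recovery from suppression. Only if contents remain low do we question the manufacturer.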